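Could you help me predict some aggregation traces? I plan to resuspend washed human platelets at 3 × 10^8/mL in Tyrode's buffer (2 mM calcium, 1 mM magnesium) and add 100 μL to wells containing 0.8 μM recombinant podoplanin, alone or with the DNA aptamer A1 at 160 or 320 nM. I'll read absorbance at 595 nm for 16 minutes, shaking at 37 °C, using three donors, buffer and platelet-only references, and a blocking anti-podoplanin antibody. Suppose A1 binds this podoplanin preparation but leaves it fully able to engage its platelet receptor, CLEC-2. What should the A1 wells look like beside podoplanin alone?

Since A1 leaves CLEC-2 engagement intact, you would expect aggregation just like that with podoplanin alone: a lag, then falling absorbance as platelets clump.

Could the DNA itself dampen aggregation? Assuming roughly 80 bases, 320 nM is only about 8 μg/mL, or 25 μM phosphate, far too little to deplete your 3 mM divalent cations. Ordinary DNA at that level is not a general platelet inhibitor, and it doesn't absorb at 595 nm.

The expectation therefore holds. Both A1 doses should match podoplanin alone in lag, slope and final extent within each donor, while the blocking antibody keeps its trace near the platelet-only reference.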